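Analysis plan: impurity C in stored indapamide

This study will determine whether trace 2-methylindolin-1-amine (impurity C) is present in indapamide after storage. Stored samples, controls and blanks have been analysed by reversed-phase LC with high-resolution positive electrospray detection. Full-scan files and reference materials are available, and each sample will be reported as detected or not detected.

The primary trace will be m/z 147.0917 ± 0.003, because this readily oxidised amine can appear chiefly as [M+H−2H]⁺. Extracting only [M+H]⁺ at 149.1073 would risk false negatives, so that ion will be supporting evidence, optional near the detection limit. Since the preference rests on limited evidence, fresh standard spiked into matrix will confirm or overrule it. A detection will require a retention time matching that standard. The protonated degradant 2-methylindol-1-amine has the same formula as the primary ion, so it must be separated chromatographically.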